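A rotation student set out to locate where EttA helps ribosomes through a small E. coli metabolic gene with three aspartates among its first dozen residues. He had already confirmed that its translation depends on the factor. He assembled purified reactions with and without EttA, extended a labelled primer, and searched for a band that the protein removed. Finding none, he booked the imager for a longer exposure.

A longer exposure cannot reveal ribosomes that have left the mRNA, as they probably do at these aspartates. He should try capturing them with EttA-EQ2, the ATPase-deficient form that stays bound.

The repeat needs six reactions: buffer, active EttA and EttA-EQ2, each on the native gene and on an aspartate-to-asparagine version. He can begin at 5 µM protein. Although the mutant also arrests initiating ribosomes, enough can reach the motif, and he can lower the dose if none do. The evidence to seek is an internal band that the mutant produces only on the native gene.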